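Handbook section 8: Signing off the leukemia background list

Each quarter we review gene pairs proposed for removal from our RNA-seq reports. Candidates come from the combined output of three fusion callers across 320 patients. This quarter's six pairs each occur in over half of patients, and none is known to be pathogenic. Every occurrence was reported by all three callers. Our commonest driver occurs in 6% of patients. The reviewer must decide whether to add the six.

1. Look at who reported the past occurrences. Combined counts mislead when one caller's false positives make a rare, real fusion seem widespread. Here all three supported every occurrence, so no single caller inflated the counts.
2. Use the frequencies as they stand, because recounting by agreement would give identical numbers.
3. Apply the usual 10% cutoff. All six pairs far exceed both it and our commonest driver's prevalence, and none needs a pathogenic exemption.
4. Add the six to the background list, noting their supporting callers so that the next reviewer can trace the decision.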